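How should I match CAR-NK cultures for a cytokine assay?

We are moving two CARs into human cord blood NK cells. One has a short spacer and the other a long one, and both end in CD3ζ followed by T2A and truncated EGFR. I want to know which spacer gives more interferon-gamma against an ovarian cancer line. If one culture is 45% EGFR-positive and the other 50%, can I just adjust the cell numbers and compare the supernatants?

Best answer: Adjusting to equal marker-positive counts is what most labs do, but it only equalizes transduced cells. If one construct yields little CAR, you will read that shortage as a spacer effect.

The known example is in retrovirally transduced primary human T cells. One peptide-binder CAR with a CD8 hinge is poorly expressed when joined through P2A to truncated CD34, although the marker stains well. It is expressed and functional without the cassette, while its CD28-hinge relative works in both formats. How often this happens with other markers and linkers, or in NK cells, isn't established. For your cultures, take EGFR as evidence of transduction and look at the receptor separately.

Start with a western blot of cells carrying the very EGFR-linked vectors you will assay. Fractions as close as 45% and 50% suit this comparison. Conditions that work in T cells are five million cells lysed per condition and 0.2 µg/mL anti-CD3ζ, with GAPDH to check loading. Run equal protein in neighboring lanes and include untransduced NK cells.

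NK cells have their own CD3ζ, so expect that small band in every lane and look above it for the CAR. The antibody will detect either spacer version as long as its epitope is present. You are measuring total receptor here, which does not tell you how much reaches the surface.

If one CAR band is missing or far fainter, EGFR is misreporting expression for that construct, and weak cytokine release should not count against its spacer. Make both receptors without T2A-EGFR, check that they are expressed, and compare them in that form. Removing the cassette from only one would introduce a second variable.

If the two marked cultures instead contain comparable CAR per EGFR-positive cell, adjust your cell numbers and run the assay.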